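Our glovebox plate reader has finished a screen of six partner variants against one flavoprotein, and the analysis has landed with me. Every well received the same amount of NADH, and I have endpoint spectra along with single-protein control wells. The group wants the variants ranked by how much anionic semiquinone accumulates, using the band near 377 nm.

First I must count radicals by electron paramagnetic resonance (EPR), freezing matched endpoints with each variant and with none, and calibrating nonsaturating double integrals against spin standards. Binding can dim a semiquinone while raising its yield, so fits based on single-protein wells might rank the best variant last. To measure any dimming, I will mix preformed semiquinone anaerobically with each variant, adding no reductant, and subtract the dilution-corrected separate spectra. A deficit with unchanged spin count and no partner reduction implicates binding. Only one protein pair supports this concern, so each variant needs checking.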